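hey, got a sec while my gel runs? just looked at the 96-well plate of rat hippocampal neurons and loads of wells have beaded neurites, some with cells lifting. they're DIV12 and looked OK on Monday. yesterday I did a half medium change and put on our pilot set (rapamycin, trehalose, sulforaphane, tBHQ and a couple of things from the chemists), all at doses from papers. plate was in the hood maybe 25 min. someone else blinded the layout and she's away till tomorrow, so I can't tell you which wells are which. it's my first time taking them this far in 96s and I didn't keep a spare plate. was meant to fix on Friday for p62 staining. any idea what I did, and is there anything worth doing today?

My best bet is the medium change. In 25 minutes, small volumes cool, turn alkaline and evaporate, and by DIV12 fresh Neurobasal can itself be excitotoxic. Next come the compounds (sulforaphane and tBHQ can kill neurons at cell line doses, and 100 mM trehalose is a big osmotic jump), then DMSO much above 0.1%.

Today, photograph and score every well, keeping trips out of the incubator short. Damage at the edges suggests evaporation, damage following your pipetting order suggests drying or shear, and scattered bad wells suggest compounds. If nearly all are affected, suspect medium or vehicle. Check your dilutions, and that the bottle had B27 and no added glutamate. Don't wash or feed, as that will strip off more cells, but do book new neurons.

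Tomorrow, unblind and look at the vehicle wells. If they're healthy, fix as planned, gently adding warm 8% PFA to an equal volume of medium. If they're beaded too, use the plate for staining practice, since stress alone shifts p62.

Next time, fill the outer wells with sterile water, equilibrate medium in the incubator, and keep hood time to five minutes by preparing a dosing plate first. Dose in conditioned medium on a separate day from feeding, try three concentrations of each compound, and leave some wells untouched.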